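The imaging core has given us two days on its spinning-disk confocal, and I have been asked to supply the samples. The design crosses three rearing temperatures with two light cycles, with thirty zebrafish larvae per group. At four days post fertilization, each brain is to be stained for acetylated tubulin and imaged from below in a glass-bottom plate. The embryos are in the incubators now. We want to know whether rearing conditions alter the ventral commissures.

A fast microscope still needs the jaw and eyes out of the way. Dissecting 180 paraformaldehyde-fixed larvae at roughly five minutes apiece would cost me fifteen hours. I should choose trichloroacetic acid (TCA) as the fixative, because collagenase can then free each group's brains together.

Keeping groups separate, I will fix anesthetized larvae overnight at 4°C in 2% TCA in PBST (PBS with 1% Triton X-100). After several washes, I will rock them in 1 mg/mL collagenase in PBS for 10–20 minutes, washing with PBST as soon as they start breaking up, and by 20 minutes regardless. Gentle swirling in a dish should release brains ready for blocking and staining.

Recovery has not been quantified, and the best enzyme type and temperature are unsettled. I will therefore try spare larvae at room temperature first, counting whole brains and checking that their commissures are unbroken.

Acetylated tubulin stains well after TCA, though any added antibody needs a paraformaldehyde control. Bright-field anatomy will be indistinct, so I will ask the core to locate landmarks by fluorescence.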